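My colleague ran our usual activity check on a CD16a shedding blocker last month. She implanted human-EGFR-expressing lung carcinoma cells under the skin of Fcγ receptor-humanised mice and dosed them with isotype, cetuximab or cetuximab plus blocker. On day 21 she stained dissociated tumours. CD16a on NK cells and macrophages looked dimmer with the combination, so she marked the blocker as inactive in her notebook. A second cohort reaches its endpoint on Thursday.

The notebook entry goes beyond what these samples can show. Tumour NK cells and macrophages may be dimmer even with a functioning blocker, probably because receptor internalisation and altered synthesis also operate there.

On Thursday she should bleed the mice and determine what percentage of each animal's NK cells is CD16a⁺. If cetuximab reduces that percentage against isotype and the combination prevents the reduction, the blocker is working, however dim the tumour cells look. This contrast is not widely replicated, so she should confirm the cetuximab-induced loss before judging rescue.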